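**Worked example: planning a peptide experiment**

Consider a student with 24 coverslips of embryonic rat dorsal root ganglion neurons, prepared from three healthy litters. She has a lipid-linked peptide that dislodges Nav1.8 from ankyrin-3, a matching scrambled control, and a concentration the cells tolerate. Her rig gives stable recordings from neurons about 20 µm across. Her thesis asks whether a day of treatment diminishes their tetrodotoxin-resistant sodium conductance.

Stimulate the neurons with 250 µM 8-Br-cAMP for 30 minutes at 37°C, after the 24-hour peptide treatment and directly before recording. Cells from healthy embryos are in a resting state, in which displacing Nav1.8 produces no measurable decrease. Raising cAMP signaling appears to add surface channels that depend on ankyrin to stay there, giving the peptide something to remove. Without it, the student could wrongly declare her peptide inactive.

From each litter's eight coverslips, she should assign three to stimulated peptide, three to stimulated scramble, and one to each treatment at rest. Incubations should begin at intervals so that no coverslip waits while its response fades. She then measures peak current density in 500 nM tetrodotoxin and divides by the driving force, Vtest − Vrev.

Her first question is whether stimulation increased conductance in scramble cells. Only then can a negative result count against the peptide. Her second is whether peptide lowered conductance among stimulated cells, allowing for litter. Since the state dependence is not widely replicated, her resting coverslips also provide a useful local check.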